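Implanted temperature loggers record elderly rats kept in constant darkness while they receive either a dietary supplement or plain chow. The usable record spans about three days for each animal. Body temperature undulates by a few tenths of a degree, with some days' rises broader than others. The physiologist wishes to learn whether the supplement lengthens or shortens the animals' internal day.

The telling detail is that three shallow cycles vary in width. Write a landmark's time as tₙ = t₀ + nτ + dₙ, where τ is the period and dₙ is displacement caused by shape. Three occurrences give a mean interval of τ + (d₃ − d₁)/2, so two hours of displacement produce an hour's error. Each landmark has its own error, which groupmates may share, allowing significant effects of opposite sign.

Therefore, test peaks, troughs, rising mean-crossings, falling mean-crossings, and a damped cosine fit separately, with Bonferroni correction. Agreement supports a direction, whereas significant opposition leaves it undetermined.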